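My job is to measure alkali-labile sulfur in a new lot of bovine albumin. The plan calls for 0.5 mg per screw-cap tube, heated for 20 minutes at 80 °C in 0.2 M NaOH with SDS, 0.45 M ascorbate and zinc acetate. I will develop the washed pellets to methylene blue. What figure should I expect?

Nearly half-molar is a lot for something that is only there to help. Any ingredient so far in excess of the reactants can make its minor chemistry count. I remember that strong phosphate buffer, harmless alone in mildly acidic broth, can make organic acids much more inhibitory to bacteria, possibly through ionic strength.

My unquestioned helper is ascorbate. The analogy only tells me where to look, but the effect on albumin under these conditions is known: the yield falls sharply, though nobody has established why. I should expect a low figure, which I might wrongly blame on the new lot.

Alkali frees the sulfide without any reductant, so I will omit the ascorbate. To 50 µL of protein I will add 100 µL of 0.4 M trisodium phosphate, which is more reproducible than NaOH, then 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate. After a longer heating, 45 minutes at 95 °C, I can expect roughly 270 µmol/g.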